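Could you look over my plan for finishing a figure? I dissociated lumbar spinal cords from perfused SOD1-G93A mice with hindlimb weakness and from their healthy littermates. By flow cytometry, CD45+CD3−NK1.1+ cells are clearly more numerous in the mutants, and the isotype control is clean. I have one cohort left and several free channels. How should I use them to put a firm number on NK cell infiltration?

Use those channels to establish lineage. In symptomatic cord, microglia and CD45-high F4/80+ myeloid cells can themselves be NK1.1-positive, so your increase may involve no lymphocytes. Microglia upregulate Klrb1c, which encodes NK1.1, suggesting real expression that an isotype cannot expose.

Add CX3CR1, F4/80, NKp46 and CD49b. Separate microglia and macrophages first, then count live, nonmyeloid CD45-high CD3−NK1.1+NKp46+CD49b+ cells. The evidence is limited and labs disagree, so backgate your original population onto CD45 versus CX3CR1 in this cohort. Claim more NK cells only if the increase survives myeloid exclusion.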